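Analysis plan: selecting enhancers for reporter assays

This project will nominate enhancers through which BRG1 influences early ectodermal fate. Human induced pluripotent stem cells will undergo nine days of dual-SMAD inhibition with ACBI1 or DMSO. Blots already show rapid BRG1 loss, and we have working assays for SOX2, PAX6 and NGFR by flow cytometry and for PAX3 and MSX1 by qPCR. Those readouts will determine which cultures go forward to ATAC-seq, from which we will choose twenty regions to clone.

The usual design introduces the degrader together with the induction medium, but that can leave the fate decision unchanged despite thorough depletion afterward. We could then clone regions that respond to BRG1 loss yet have no bearing on fate. It is unresolved whether the cause is briefly surviving protein or slow chromatin change. We will therefore deplete before giving the cue.

**Primary contrast.** Cultures will receive 0.5 µM ACBI1 or matched DMSO in pluripotency medium on day −1. A run will proceed only if sister wells show BRG1 loss with preserved OCT4 and NANOG on day 0. Single cells will then be plated on Matrigel at 200,000 per cm² in induction medium containing compound and 10 µM Y-27632. Compound will be renewed daily until day 9.

**Timing.** One series will start on days 0, 1, 2 and 3 and continue to harvest. A second will start on day −1 and end on days 0, 1, 2 and 3, with BRG1 recovery checked 24 hours later. Moving one boundary at a time separates when depletion must begin from how long it must last.

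**Scoring.** On days 6 and 9, we will define crest as NGFR-positive, SOX2/PAX6 double-negative cells. PAX3 and MSX1 will be assessed separately because they need less exposure. We expect pretreatment alone to give no crest, and washout on day 2 or 3 to resemble continuous dosing.

**Selection.** ATAC-seq will compare vehicle, the day 0 start and the shortest schedule that reproduces the continuous crest response, all sampled at the end of that window. Regions altered by the effective schedule but not by an ineffective late start will rank highest.

**Limits.** The expected window derives from a single embryonic line and protocol, and leads under 24 hours are untested, so our own map takes precedence. ACBI1 also targets SMARCA2 and PBRM1. Attribution to BRG1 will require a broadly similar phenotype from SMARCA4 knockdown initiated 72 hours before induction.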